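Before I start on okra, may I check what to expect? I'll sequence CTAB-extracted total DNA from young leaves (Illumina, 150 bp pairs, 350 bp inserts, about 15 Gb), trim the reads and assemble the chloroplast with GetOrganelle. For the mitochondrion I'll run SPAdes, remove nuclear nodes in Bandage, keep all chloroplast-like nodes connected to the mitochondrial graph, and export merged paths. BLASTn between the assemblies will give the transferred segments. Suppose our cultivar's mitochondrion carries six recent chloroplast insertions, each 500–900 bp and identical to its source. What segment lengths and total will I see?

Your six insertions really total 3–5.4 kb, so the question is whether the assembly can preserve their boundaries. Young-leaf DNA contains abundant chloroplast genomes, usually at considerably higher depth than the mitochondrial genome. Because each insertion is identical to its source, SPAdes will collapse the two copies into one node, with a mitochondrial and a chloroplast branch at each end.

Resolving that node directly requires a read pair anchored in distinct sequence on both sides. Your 350 bp fragments will essentially not span 500–900 bp. Reads will support each individual junction, but they will not show which entrance belongs with which exit.

This matters because the shared nodes connect the real chloroplast genome to the mitochondrial graph. Keeping every connected chloroplast-like node therefore retains the chloroplast sequence between the insertion sources too, potentially the whole plastome of roughly 160 kb. Exported paths can follow those branches, and even if merging stops at every fork, the chloroplast pieces remain in your mitochondrial file. BLASTn will then match chloroplast DNA to itself. Six source sites spread around the plastome leave intervening stretches averaging tens of kilobases, so the error is much larger than your signal.

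I would expect near-identical matches of several to tens of kilobases, totalling tens of kilobases and possibly most of the plastome, instead of a clean set of six 500–900 bp segments. The exact lengths will depend on the source positions and exported paths. To recover the real insertions, remove chloroplast-only branches and keep just the shared nodes bounded by mitochondrial flanks at both ends. Check that reads cross each junction at mitochondrial depth, then confirm each insertion by flank-to-flank PCR and Sanger sequencing, or with long reads. That should give you six segments totalling about 3–5.4 kb.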